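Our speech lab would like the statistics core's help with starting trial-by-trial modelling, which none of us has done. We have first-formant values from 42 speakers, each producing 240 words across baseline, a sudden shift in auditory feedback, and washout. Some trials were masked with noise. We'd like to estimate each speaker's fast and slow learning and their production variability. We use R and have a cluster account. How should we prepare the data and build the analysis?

I'd start with a hierarchical single-rate state-space model and add a second rate only if simulations show you can recover it. One shift and a washout should give good estimates of production variability, but will probably separate fast and slow learning only at group level, if at all.

Make one row per trial with speaker, trial number, word, phase, applied shift, masking and F1 from about 50 to 100 ms into the vowel, before online correction begins. Check outliers against spectrograms, convert F1 to cents relative to each speaker's baseline for that word, and express the shift in the same units. Make compensation positive. Keep bad trials as missing rows to preserve the sequence, and keep speakers who follow the shift. Plot everyone before fitting.

In the model, the next state is the retained part of the current state plus a correction proportional to the heard error. On masked trials, set that error to zero but let forgetting continue, which helps distinguish retention from learning. Include a masking offset, because people speak louder in noise and F1 tends to rise. Use a Kalman filter likelihood to separate production noise from drift in the state.

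Get it working on simulated speakers with optim, then move to Stan through cmdstanr for partial pooling. Four chains with 1,000 warmup and 1,000 sampling iterations are a sensible start. Look for R-hat below 1.01, no divergences, and simulated speakers who resemble your real ones.

For two rates, constrain the fast process to learn more and retain less. Use the cluster to simulate and refit about 100 datasets with your exact schedule, and compare models on held-out speakers. If individual rates recover poorly, share them across speakers and report each person's early change, late compensation and aftereffect. Bring the trial schedule and individual plots to your first meeting with the core.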